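Dear student,

An inbred fly stock can lay many eggs that never hatch. Use it as your only control, and mutant mothers whose embryos fail for a different reason look normal. Similarly, hamster cells chosen for lacking a human receptor can admit particles aimed at it, probably through their own version, so that specific delivery is dismissed as background. Each stock is trusted for a property nobody checked. Now to your plan.

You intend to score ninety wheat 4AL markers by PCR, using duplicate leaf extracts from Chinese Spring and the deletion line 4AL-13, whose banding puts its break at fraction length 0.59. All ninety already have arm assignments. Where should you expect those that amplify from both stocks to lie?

You too are taking a stock's contents from its description, and anything extra in it will be credited to whatever you test. Your deletion line is supposedly empty beyond the break, as the hamster cells supposedly lack a receptor. In fact, 4AL-13 retains a piece from near the tip, too small for banding to reveal. Expect most positives to be proximal, but any on that piece will be placed far too near the centromere, in both extracts.

Add at least two independent lines with more distal breaks, one just beyond 0.59. Call a marker proximal only if they retain it too, and otherwise place it using those lines. Then work out each line's content and the breakpoint order from all ninety patterns, treating published fraction lengths as provisional.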